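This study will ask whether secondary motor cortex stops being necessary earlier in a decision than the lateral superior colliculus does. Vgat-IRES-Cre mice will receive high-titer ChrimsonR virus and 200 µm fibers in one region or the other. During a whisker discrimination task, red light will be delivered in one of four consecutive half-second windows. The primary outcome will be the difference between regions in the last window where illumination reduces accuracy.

The comparison depends on silencing being complete within each window and confined to it, so pulse rate will be fixed separately for each region. Cortex will receive 10 Hz, which fully suppresses nearby neurons. Colliculus will receive 20 Hz, because slower trains suppress it only partially. Both will receive 2 ms pulses of 635 nm light at 2 mW, measured at the patch cable tip, after at least two months of expression.

A shared rate would look better controlled but could bias the outcome. Faster trains in this cortex produce inhibition that outlives the illumination, so a deficit originating in one window could be credited to the window before it. Using 10 Hz throughout would instead leave the colliculus partly active and could conceal its contribution. Either error could distort the apparent timing of the two regions.

For each mouse, we will subtract no-light accuracy from accuracy in each window, and then compare the time courses between regions with mouse as the unit of replication. Only sessions run at the region's specified rate will enter this analysis.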